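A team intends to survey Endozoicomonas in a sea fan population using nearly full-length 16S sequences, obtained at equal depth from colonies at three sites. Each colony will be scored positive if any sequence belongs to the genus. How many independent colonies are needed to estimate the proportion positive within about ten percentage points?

A gene present in several copies is being read one molecule at a time, which can make one organism look like several. In Endozoicomonas, divergent 16S paralogs can inflate lineage counts and distort host-specific clades, so such analyses require sorting by copy type and agreement among tree methods.

That error, however, needs distinctions to be drawn within the genus. Here every copy type gives the same score, and a colony counts once however many branches its sequences would occupy.

The ordinary binomial calculation therefore stands. At 95% confidence and the least favourable prevalence, one half, it gives 1.96² × 0.25 / 0.1², or about 96. Sample roughly 100 colonies and use all good Endozoicomonas sequences to score them.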